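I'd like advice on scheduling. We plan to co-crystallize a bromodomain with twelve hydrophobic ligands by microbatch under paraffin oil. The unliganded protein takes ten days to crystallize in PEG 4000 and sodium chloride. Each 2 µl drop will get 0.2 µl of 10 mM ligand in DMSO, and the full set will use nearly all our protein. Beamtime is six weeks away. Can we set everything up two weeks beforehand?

Your timetable assumes that compounds prepared in an organic solvent will stay dissolved once that solvent is a minor ingredient. Often they don't, because a little solvent in water holds far less than its proportion would suggest.

Your ten-day estimate comes from drops with no ligand, whereas these will contain about 0.9 mM in brine and PEG. If it separates out, you could reach the shipping date with neither crystals nor spare protein. In vapor diffusion, an inhibitor from a clear DMSO stock can precipitate enough to prevent growth, and a change of stock solvent can overcome that. I suspect the same risk in microbatch, but it needs checking.

This week, set up each ligand under oil with buffer replacing protein. For any that precipitate heavily, dissolve dry compound at 10 mM in 25% Cremophor EL, 24.5% ethanol, 40% PEG 400 and 5 mM Tris-HCl pH 8.0, and repeat at 0.2 µl per 2 µl drop. Micelles are probably what helps, but support for the recipe is slight, and oil may alter its behavior. Next week, compare both vehicles in a few protein drops, with ligand-free controls. Commit the remaining protein in week four, keeping DMSO wherever it works.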